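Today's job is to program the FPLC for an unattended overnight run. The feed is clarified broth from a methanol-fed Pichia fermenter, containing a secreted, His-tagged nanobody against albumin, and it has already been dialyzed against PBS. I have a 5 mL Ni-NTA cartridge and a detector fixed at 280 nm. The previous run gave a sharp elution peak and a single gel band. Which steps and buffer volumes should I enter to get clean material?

Neither that detector nor the gel would distinguish clean nanobody from nanobody carrying Pichia's yellow pigment. The pigment rides on the protein, so a finer imidazole gradient or a salt step is unlikely to help. I will scan the old eluate first, looking for a broad hump around 400 nm. If there is none, the old program can stay.

Otherwise I need an inlet for lauryldimethylamine N-oxide (LDAO), which can release the pigment while the nanobody stays bound. Our Triton X-100 would leave the color in place.

My running buffer will be 20 mM Tris, 150 mM NaCl, pH 8.0. After loading, I will program 100 mL with 20 mM imidazole, then the essential pair: 100 mL with 1% LDAO and 150 mL of plain buffer. Those are 20 column volumes to strip pigment and 30 to clear detergent. Elution takes 300 mM imidazole.

Experience with this wash is limited to a few related nanobodies, so I will first run small portions with and without it. I want a flat spectrum from 350 to 500 nm, unchanged albumin binding and no nanobody band in the collected wash.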